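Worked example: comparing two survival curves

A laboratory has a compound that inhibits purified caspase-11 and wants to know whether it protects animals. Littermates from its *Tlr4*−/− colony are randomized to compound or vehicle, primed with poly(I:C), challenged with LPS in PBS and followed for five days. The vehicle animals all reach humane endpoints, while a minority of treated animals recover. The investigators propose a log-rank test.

A hasty reading of such curves can credit caspase-11 inhibition for what is really TLR4 blockade. That happens when the challenge is mild enough that losing TLR4 alone saves a primed mouse. Here, however, every animal lacks TLR4 and the controls still succumbed. Death did not need the receptor, and the compound cannot have worked by blocking it. No further dose titration is needed. Plot Kaplan–Meier curves and run the log-rank test as proposed. A significant benefit shows protection independent of TLR4, and the enzyme data support caspase-11 as the target.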